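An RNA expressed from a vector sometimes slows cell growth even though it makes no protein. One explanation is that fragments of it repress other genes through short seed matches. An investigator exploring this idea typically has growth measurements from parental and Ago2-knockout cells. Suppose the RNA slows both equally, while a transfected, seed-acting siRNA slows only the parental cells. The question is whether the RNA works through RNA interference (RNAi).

These data leave RNAi possible. Seed repression needs no slicing, so other Argonautes can mediate it, and Ago2 loss can disable a transfected siRNA while sparing expressed shRNAs.

Express at least two known seed-acting shRNAs and a scrambled control, matching the RNA's vector, selection and timing. Confirm expression, and compare each construct with its negative control within each genotype. The RNA's persistence argues against RNAi only if these shRNAs stop working. Otherwise, conclude only that Ago2 is not required here. Findings vary between laboratories, so check this in your own cells.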